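Screens in B16F10 cells are meant to find substances that boost pigmentation. Grown alone, however, these cells lack hormone signals from neighboring skin cells, so an extract that amplifies those signals looks inert. A normally ineffective dose of the hormone αMSH reveals it. Simplifying a test can remove something the treatment needs.

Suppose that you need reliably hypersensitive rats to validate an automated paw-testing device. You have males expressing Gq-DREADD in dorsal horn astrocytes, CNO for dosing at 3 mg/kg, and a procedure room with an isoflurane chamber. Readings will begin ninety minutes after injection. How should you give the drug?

Your choice determines which natural signals accompany the treatment, and excluding a necessary one produces a false negative.

| Pigment screen | Rat experiment |
|---|---|
| Extract | Astrocyte activation |
| Hormone | Touch and movement |
| Cells grown alone | Anesthetized animal |

Using the chamber would probably leave thresholds unchanged and make a sound device seem insensitive.

Learn one difference separately. Input in the first minutes appears to control direction here, so nociceptive synapses strengthen with it and actually weaken without it. Waking before the test does not restore hypersensitivity.

Inject habituated, conscious rats intraperitoneally and free them at once. Standardize handling, monitor activity for fifteen minutes or more, and confirm with manual filaments that thresholds fall relative to CNO-treated control-vector rats.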